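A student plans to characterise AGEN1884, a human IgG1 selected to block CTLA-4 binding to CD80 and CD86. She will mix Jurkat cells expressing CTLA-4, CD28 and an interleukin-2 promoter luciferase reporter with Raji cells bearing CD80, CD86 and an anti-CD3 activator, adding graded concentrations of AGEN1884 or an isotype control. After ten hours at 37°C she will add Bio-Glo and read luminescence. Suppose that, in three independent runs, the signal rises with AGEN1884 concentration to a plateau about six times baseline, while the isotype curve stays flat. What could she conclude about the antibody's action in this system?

In this co-culture, the anti-CD3 activator supplies the T cell receptor signal, while CD80 and CD86 supply costimulation through CD28. CTLA-4 binds the same ligands more tightly and so restrains the interleukin-2 promoter. An antibody that blocks CTLA-4 should free those ligands for CD28, raising luminescence until the available CTLA-4 is occupied. A saturating, sixfold rise fits that expectation.

One alternative is that AGEN1884 stimulates CD28 directly, since the two receptors are related and share the ligand-binding MYPPPY motif. To explain the curve, it would have to bind CD28 appreciably at these concentrations and act as an agonist. However, the proteins are only about 30% identical, and an antibody footprint typically covers roughly 15 to 25 residues, far more than the shared motif. Binding at that motif would also obstruct CD28's own ligands, tending to reduce costimulation. Cross-reactivity is therefore an unlikely explanation.

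A second possibility is an Fc effect, because Raji cells can display the IgG receptor FcγRIIB. The flat isotype curve argues against stimulation by IgG1 as such. It does not exclude clustering of antibody already bound to CTLA-4, but clustering an inhibitory receptor would not be expected to produce a large activating signal. The culture also lacks the killer cells needed for appreciable antibody-dependent depletion.

She could conclude that AGEN1884 acts as a functional CTLA-4 antagonist in this system, increasing interleukin-2 promoter activity in a concentration-dependent manner, consistent with blocking CD80 and CD86 binding and restoring CD28 costimulation. She can report the roughly sixfold maximum and a fitted EC50 as measures of its activity in this assay. Those values depend on the engineered cells' receptor and ligand levels, so they need not carry over to primary T cells.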